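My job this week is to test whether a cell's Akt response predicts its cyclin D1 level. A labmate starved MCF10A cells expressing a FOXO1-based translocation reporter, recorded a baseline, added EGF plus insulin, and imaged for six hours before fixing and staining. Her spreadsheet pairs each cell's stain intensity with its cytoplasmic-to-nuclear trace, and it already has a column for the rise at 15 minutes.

For about an hour after this stimulus, the reporter leaves the nucleus partly for reasons other than Akt. Her 15-minute column includes that movement despite being baseline-corrected, so I could end up linking cyclin D1 to the wrong kinase. I'll correlate staining with each cell's median ratio from 1.5 to 6 hours, less its resting median. First I'll request separate MK2206 and ipatasertib controls. Both should show a passing early rise, then remain near or below unstimulated levels across my window while vehicle stays high.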